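See an extra peak beside phosphorus in an enzyme crystal, and you may think you have caught a reaction halfway. But freshly made product can sit differently from product soaked in. Build your model with the soaked pose, and ordinary product supplies that exciting, unexplained peak.

Now consider people recalling where a dot appeared in a photograph. Their answers gravitate toward certain regions. Decide the number of regions beforehand, and your fit may put one between two real ones. In each case, something we stipulated has shaped what we think we observed.

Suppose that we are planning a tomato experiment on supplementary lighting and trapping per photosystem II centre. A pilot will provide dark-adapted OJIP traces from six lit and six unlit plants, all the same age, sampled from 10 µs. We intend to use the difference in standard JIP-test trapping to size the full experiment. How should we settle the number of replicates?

Ask what has been stipulated inside that difference, because its error will travel into our planning. Our counterpart to the pose and the count is independence among photosystems. When they share excitation, the early rise flattens and calculated trapping falls. Growth light probably shifts this sharing enough to create or reverse effects in orchids. If tomatoes do likewise, we could buy exactly enough plants to detect an artefact.

So check connectivity in the pilot first. Read each trace at 50, 100 and 300 µs, at 2 ms for FJ, and at its maximum. The observed early rise is W = (F100−F50)/(FJ−F50), while independent units predict WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5). With VJ = (FJ−F50)/(Fm−F50), curvature is C = (WE−W)/[VJ×W×(1−WE)]. Multiply each plant's flux by its own 1 + C. Then calculate replication for the smallest worthwhile percentage difference, using the scatter of corrected and uncorrected values in turn. Take the larger number, and commit to testing both versions.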